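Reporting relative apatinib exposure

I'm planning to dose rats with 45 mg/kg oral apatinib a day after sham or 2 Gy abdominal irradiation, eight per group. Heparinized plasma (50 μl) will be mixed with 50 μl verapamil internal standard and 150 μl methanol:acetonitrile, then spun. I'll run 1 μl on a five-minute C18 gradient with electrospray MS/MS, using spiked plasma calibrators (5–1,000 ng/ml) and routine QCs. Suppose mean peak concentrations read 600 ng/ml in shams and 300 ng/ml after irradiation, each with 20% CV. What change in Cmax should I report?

The ratio of the means is 300/600, or 0.50, so my question is whether the assay could create a twofold difference between these groups.

Protein precipitation leaves phospholipids and salts behind, and these can alter electrospray response. Verapamil need not elute with apatinib, so it may not correct that perfectly. However, suppression common to all the plasma is absorbed by the plasma calibrators, and any shared proportional error cancels between groups. To explain this result, irradiated plasma would have to halve the apatinib-to-verapamil response relative to sham plasma, fairly consistently across animals. The sample is diluted fivefold and only 1 μl is injected, so just 0.2 μl of plasma equivalent reaches a gradient separation. A single 2 Gy dose might change plasma composition somewhat, but a differential effect that large is unlikely. Spiking blank plasma from both groups would document this, though I see no reason to withhold the result for it.

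I also wonder about verapamil's effects on drug transport and metabolism, but it is added only after the blood is collected, so it cannot affect exposure. Both means sit within the calibration range, and with a 20% CV, individual sham peaks should generally stay below 1,000 ng/ml.

For precision, eight rats per group at 20% CV give a standard error of about 0.10 on the log ratio. That puts the 95% confidence interval for the ratio at roughly 0.40 to 0.62.

I would report that observed apatinib Cmax was about 50% lower after irradiation, at 300 ± 60 versus 600 ± 120 ng/ml (mean ± SD), with an approximate 95% interval of 38–60% lower. That describes the peak concentration, and any claim about total exposure would need the AUC.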